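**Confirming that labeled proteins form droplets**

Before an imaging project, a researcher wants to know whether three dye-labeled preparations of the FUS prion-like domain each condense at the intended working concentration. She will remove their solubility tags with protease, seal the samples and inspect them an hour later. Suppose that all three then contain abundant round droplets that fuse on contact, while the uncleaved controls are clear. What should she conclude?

Early inspection misleads when a clear, freshly cleaved sample is taken to be below its threshold, since the FUS domain can remain clear for about 10 hours before condensing. Here, every cleaved sample already contains droplets, so the conclusion does not rest on any such negative reading. The clear controls still carry their solubility tags.

The ordinary interpretation is therefore correct. She should record that all three preparations condense at the working concentration within one hour and proceed with the imaging project.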